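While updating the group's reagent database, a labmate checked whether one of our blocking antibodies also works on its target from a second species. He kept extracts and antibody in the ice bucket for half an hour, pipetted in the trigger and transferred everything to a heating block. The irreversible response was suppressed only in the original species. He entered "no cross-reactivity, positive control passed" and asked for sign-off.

The entry should read "inconclusive" for now. His control proves that the antibody is active, but says nothing about how quickly the second protein binds it in the cold. If binding is slow, the trigger wins the race, and the heating block helps too late.

He should rerun both species with the half hour spent at assay temperature before any trigger goes in, beside an iced set. Warmed, untriggered extracts, with and without antibody, will show whether the material tolerates this. Warming cannot supply a missing epitope, but it is a cheap check before sign-off.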